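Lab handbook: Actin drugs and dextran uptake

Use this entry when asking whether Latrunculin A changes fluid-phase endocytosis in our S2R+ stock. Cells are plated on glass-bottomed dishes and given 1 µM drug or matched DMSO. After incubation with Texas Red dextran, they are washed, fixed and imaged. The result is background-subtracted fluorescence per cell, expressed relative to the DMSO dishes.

1. Pulse each dish for exactly 1 minute with 2 mg/mL dextran. Longer pulses mislead because cells expel over a third of their load within five minutes.
2. Add 3-, 5- and 10-minute pulses, keeping total drug exposure at 30 minutes. Latrunculin also inhibits exit, so treated cells catch up despite roughly halved entry.
3. Preload untreated cells for two hours, wash, and chase in drug or DMSO, sampling frequently for five minutes. This isolates exit.
4. Read both assays before accepting a null. A fading deficit with slower exit means both processes are inhibited.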